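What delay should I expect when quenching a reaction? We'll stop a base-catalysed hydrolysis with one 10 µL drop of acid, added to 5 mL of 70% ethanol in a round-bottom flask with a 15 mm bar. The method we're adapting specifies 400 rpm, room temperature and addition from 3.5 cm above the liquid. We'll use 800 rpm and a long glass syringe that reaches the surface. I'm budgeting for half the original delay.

Your estimate counts the faster bar, but you are also taking away the drop's descent. How an addition enters a small volume can matter as much as how that volume is stirred, probably because an impact carries it into currents that surface liquid joins only slowly. Your acid will have stronger circulation available and poorer access to it. Hydrolysis will continue wherever acid hasn't arrived, so assuming a halved delay would make early samples seem to have reacted too quickly.

Expect a delay of a few seconds, much like the original. Going from 400 to 800 rpm gains a factor of three to five, while giving up 3.5 cm loses a factor of five to eight. These come close enough to cancelling that ordinary scatter could hide the difference.

For a faster quench, keep 800 rpm and clamp the syringe 3.5 cm above the liquid, which should bring mixing to around a second. Confirm this by filming an indicator at 0, 1.75 and 3.5 cm, crossed with 200, 400 and 800 rpm, four times each. Specify the height and speed as a pair, because raising the syringe won't rescue a quench at 200 rpm.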